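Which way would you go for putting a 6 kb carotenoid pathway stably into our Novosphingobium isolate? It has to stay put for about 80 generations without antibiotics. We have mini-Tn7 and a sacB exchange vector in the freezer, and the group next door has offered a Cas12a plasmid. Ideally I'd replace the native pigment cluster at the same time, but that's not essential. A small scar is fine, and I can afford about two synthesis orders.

I'd use mini-Tn7. It carries 6 kb easily, inserts downstream of glmS, and should stay put for 80 generations once the transposase helper is gone. Your bigger risk is that nonproducing mutants outgrow the producers, so use a moderate or inducible promoter and avoid repeated parts.

Check the glmS region in your isolate, then spend one synthesis order on the pathway, flanked by terminators, and save the second for retuning expression. Mate it in with the tnsABCD helper overnight at 28 to 30 °C, ideally from DAP-dependent donors. Select on kanamycin or gentamicin after testing sensitivity, since sphingomonads are usually streptomycin resistant. Confirm both junctions and backbone loss, and sequence the insert. If the marker has FRT sites, Flp will remove it and leave a small scar.

The other tools are better in these cases:

- Use sacB for a separate deletion if the native enzymes would divert your product. CrtY consumes lycopene, for example, and CrtZ and CrtG hydroxylate the rings. Deleting first also gives you a white host in which production is easy to see. Keep or supply GGPP synthase activity.
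- Use sacB for direct replacement if Tn7 gives nothing after two properly controlled attempts. With arms of about 1 kb, amplified from genomic DNA, it does both jobs at once, but expect more screening. Confirm that integrants are sensitive to 5 to 10% sucrose before resolving them.
- Borrow Cas12a only if exchange keeps returning wild type. Cutting the native cluster can enrich for replacements, but it needs setting up in your isolate and curing afterward.

Before the real run, passage three independent clones without antibiotic in your production medium. Eight 1:1,000 transfers, each regrown to full density, give about 80 generations. Plate at the start, middle and end to count pale colonies, and compare extracted pigment too, because the native yellow can hide loss of your product.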